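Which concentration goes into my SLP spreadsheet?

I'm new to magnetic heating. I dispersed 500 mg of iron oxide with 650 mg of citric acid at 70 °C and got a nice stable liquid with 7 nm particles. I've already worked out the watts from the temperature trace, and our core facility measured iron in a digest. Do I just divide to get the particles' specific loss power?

That could understate it about twofold. Warm citric acid turns some oxide into dissolved iron and tiny fragments, which your digest counts but which barely heat.

Run a frozen, known volume of your liquid in a magnetometer to about 5 T. Subtract water and holder, then extrapolate the high-field line to zero field. Divide that intercept by the aliquot volume and by about 50 A·m²/kg, the specific magnetization for your core size. This gives the magnetic oxide concentration, c. Divide your watts by c × heated volume, in grams. Compare 0.70c with the facility's iron concentration as a cross-check.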